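Can more animals make up for a tool that is less selective than advertised? The mouse gene-deletion driver γGT-Cre passes as kidney-specific when the usual organs are surveyed, yet can also act in the spine, possibly deforming it. Larger cohorts would only repeat the misattribution, because whatever validation overlooks is present in every replicate.

**Worked case**

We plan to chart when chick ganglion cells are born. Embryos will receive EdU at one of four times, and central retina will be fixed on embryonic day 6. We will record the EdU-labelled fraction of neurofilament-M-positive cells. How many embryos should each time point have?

Membership of the population depends on one label, so any overlooked cells bearing it contribute their own properties. The retina's equivalent of the spine is its other neuronal precursors, every class of which transiently expresses neurofilament-M and RA4. Their birthdays would enter the curve, probably shifting it later, however many embryos were used.

Settle identity first, without relying on migrating shape or vitreal position. Score EdU in Islet1-positive, Prox1-negative nuclei. Since day 6 brings cholinergic amacrine cells with that same profile, omit choline acetyltransferase-positive cells or cross-check with Brn3a. Run a stage-matched pilot with this panel, and calculate group size from its variation between embryos.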